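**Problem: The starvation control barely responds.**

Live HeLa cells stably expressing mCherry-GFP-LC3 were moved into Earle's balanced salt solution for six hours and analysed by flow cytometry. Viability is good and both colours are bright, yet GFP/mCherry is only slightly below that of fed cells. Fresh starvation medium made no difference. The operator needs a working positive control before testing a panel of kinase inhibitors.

Score the loss of each colour separately, and correct both against cells expressing mCherry-GFP without LC3. Starvation may well have worked. GFP is quenched on reaching the lysosome, and mCherry is digested afterwards. By six hours their declines can be so similar that the ratio hardly moves.

1. Establish the line lacking LC3 and give it every treatment in parallel. Nonspecific shifts of several percent matter when the real effect may be only a fifth of the signal.
2. Run a starvation time course, and choose an early point at which both colours fall beyond replicate noise. Keep the cells alive, because fixation removes the lysosomal pH gradient.
3. For each line and colour, compute F = treated intensity / same-plate vehicle intensity. Use either means or medians throughout.
4. Compute R = F(LC3 line) / F(control line).
5. Report autolysosome formation as 1 − R(GFP) and degradation as 1 − R(mCherry). Positive values mean activation, and negative values mean inhibition.
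6. Plot one score against the other, with cutoffs based on vehicle variation in at least three independent experiments.
7. Identify inducers by GFP loss. If mCherry also falls, complete flux is supported. Otherwise, degradation may be delayed or limiting.
8. Retest over a dose range, since the best dose for formation may do nothing for degradation. In separate cells, use GFP-Rab7 turnover and LysoTracker to find doses that spare general endolysosomal activity.
9. Verify that bafilomycin A1 largely blocks both losses and that brief proteasome inhibition does not. Confirm hits on LC3 immunoblots with and without bafilomycin.
10. Test inhibitors in fed and starved cells, each against its own controls, because effects can reverse.

Results from different laboratories are mixed, so let your own measurements decide. If mCherry proves stable under your treatments, per-cell ratios remain useful and reduce expression noise.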